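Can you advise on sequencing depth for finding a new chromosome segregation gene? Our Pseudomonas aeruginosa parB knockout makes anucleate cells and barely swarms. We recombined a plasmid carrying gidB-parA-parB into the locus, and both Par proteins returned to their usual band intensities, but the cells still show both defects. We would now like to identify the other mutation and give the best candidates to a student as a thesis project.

First establish whether there is another mutation to find. A single-crossover strain can keep both defects with ParA and ParB apparently normal, although this is documented for only one allele and background.

Resolve the integration by counterselection, rebuilding with sacB if necessary. Use PCR and sequencing to identify a wild-type locus free of vector, duplication and knockout allele. Alongside the parent and mutant, score swarming and at least 5,000 cells in matched cultures. If the repaired strain recovers, the cause lay in that region and the gene hunt is unnecessary. If it stays defective, sequence its genome and the parent's.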